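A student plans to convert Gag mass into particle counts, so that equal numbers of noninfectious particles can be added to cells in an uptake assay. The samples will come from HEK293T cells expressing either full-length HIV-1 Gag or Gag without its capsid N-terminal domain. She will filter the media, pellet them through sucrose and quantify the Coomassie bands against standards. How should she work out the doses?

Why not divide Gag mass by mass per particle, as usual? That assumes normal particles. This mutant gives a band while its producer cells show dense membrane patches and no recognizable particles.

What should come before the calculation? She should examine producer-cell sections by electron microscopy, with full-length Gag as the reference, and image detergent-free pellets before concluding that no particles are released.

What if only the control shows spheres? She should report the mutant as a mass of sedimentable Gag with abnormal assembly, and leave it out of the comparison by particle number.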